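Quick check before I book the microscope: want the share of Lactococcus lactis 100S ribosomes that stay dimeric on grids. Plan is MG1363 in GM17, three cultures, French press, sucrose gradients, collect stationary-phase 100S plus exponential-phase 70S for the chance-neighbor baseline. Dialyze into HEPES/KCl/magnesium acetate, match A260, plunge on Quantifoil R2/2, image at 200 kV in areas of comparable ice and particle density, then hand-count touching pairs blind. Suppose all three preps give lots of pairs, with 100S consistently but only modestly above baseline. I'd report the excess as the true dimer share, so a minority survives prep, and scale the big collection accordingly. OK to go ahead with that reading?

The reading depends on what the pairs in our 70S sample represent. Differences in crowding or ice could distort the comparison, but we have matched both. Pressing, dialysis and blotting could break dimers, but losses after fraction collection are part of what we want to measure, and earlier losses mainly reduce yield.

Using exponential-phase 70S as a monomer control makes sense in E. coli, where dimerization needs RMF, a factor made mainly when growth slows. Lactococcus instead uses a single long hibernation factor, YfiA, and factors of this type can be present during growth. Collecting the 70S peak selects particles that sedimented as monomers, without showing that they cannot pair. If some carry YfiA, they could dimerize after dialysis into magnesium buffer. We would then subtract real dimers as background, consistently in all three preparations. Abundant control pairs fit either that explanation or simple crowding, and counting contacts cannot distinguish them.

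Even a clean baseline leaves an arithmetic problem, because only ribosomes that are not already dimers can be added to the paired count by chance. As a rough illustration, suppose 60% of control particles touch a neighbor, against 80% in the 100S sample. The excess is only 20 points, but it covers half of the available 40, implying about 50% dimers. A modest excess over a high baseline therefore need not mean that few survive.

I am fairly confident that the proposed reading risks understating survival, though less sure how much YfiA contributes. Before sizing the collection, we should make two changes. We should take baseline 70S from a yfiA deletion strain, and repeat the pilot with both samples diluted until chance contacts are uncommon. The excess would then approximate the dimer share at that concentration, and would probably be conservative for denser grids.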